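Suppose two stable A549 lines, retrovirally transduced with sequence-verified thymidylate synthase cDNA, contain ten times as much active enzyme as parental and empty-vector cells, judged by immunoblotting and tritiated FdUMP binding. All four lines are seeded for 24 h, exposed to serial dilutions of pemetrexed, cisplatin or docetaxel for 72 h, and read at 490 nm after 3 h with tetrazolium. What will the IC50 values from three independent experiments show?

Let's start with what each drug hits. Pemetrexed, once polyglutamated, acts mainly by inhibiting thymidylate synthase. With ten times as much active enzyme, we need more drug to push thymidylate production below what DNA synthesis requires. Cisplatin forms DNA adducts and docetaxel stabilises microtubules, so extra enzyme offers no direct protection from either.

Now we ask what the plate reader sees. Absorbance at 490 nm reports formazan, and hence the total reducing activity in each well. Pemetrexed-arrested cells can enlarge and keep reducing tetrazolium, which raises the floor of the curve. Could that hide resistance? Arrested wells would have to keep pace with cells undergoing roughly three doublings in 72 hours, which is unlikely. Normalising each line to its own untreated wells also removes baseline metabolic differences. If the extra enzyme gave no protection, we would see overlapping pemetrexed curves, while a general growth or transduction effect would tend to shift the other drugs or the empty-vector line too.

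We should also consider thymidine from serum, since salvage bypasses the enzyme. To erase the difference, it would have to sustain the control cells through most of the exposure. Ordinary medium with 10% serum generally supplies enough only to soften the response, and all four lines share it.

We therefore expect both overexpressing lines to have clearly higher pemetrexed IC50 values than parental and empty-vector cells, which should resemble each other. A rough expectation is severalfold or more. The shift need not be exactly tenfold, because uptake and polyglutamation matter, and pemetrexed inhibits other folate enzymes at higher concentrations. Cisplatin and docetaxel IC50 values should remain about the same across all four lines.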